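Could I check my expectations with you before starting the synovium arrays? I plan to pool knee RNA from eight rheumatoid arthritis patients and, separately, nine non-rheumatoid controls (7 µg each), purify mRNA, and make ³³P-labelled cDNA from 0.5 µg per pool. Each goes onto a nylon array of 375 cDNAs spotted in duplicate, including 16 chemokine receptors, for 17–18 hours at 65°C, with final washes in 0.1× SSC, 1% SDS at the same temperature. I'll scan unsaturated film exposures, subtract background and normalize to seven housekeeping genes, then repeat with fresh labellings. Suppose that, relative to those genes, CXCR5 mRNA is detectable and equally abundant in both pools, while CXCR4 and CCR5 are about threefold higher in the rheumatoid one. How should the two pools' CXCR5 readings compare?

The main thing that could separate the two CXCR5 readings is labelled cDNA from related receptors binding to the CXCR5 spots. Since CXCR4 and CCR5 are threefold higher in the rheumatoid pool, any such binding would look like CXCR5 induction, and it would recur in duplicate spots and fresh labellings. If those relatives supplied a quarter of the control CXCR5 signal, for example, you would see a false 1.5-fold rise.

Your washes make a contribution of that size very unlikely. In 0.1× SSC with 1% SDS at 65°C, a perfectly matched duplex of a few hundred bases is roughly 10–20°C below its melting temperature. Each 1% of mismatch costs about 1°C, so a hybrid needs roughly 80–90% identity over a substantial stretch to survive. CXCR4 and CCR5 share only about 50–60% of their coding sequence with CXCR5, as a rough figure, and the conserved motifs are short. Mismatched hybrids that form overnight should therefore wash off, even if those transcripts are considerably more abundant. Cross-hybridization is a more serious concern for close pairs such as CXCR1 and CXCR2.

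A strong spot could also spill signal into a weak neighbour on the film. However, ³³P emits fairly short-range beta particles and your exposures will be unsaturated, so this should be minor with local background subtraction. It would also show up as a visible halo.

You should expect the normalized CXCR5 readings to be about equal, giving a rheumatoid-to-control ratio near 1, while CXCR4 and CCR5 read clearly higher in the rheumatoid pool. The CXCR5 ratio will scatter more if its spots are faint, but the rise in the other two receptors should not push it systematically upwards.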